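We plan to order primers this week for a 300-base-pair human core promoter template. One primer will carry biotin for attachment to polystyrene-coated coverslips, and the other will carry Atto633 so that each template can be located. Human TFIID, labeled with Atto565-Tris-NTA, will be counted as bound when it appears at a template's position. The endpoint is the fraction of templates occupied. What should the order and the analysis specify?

The Atto633 primer will include an NdeI site found nowhere else in the template, placed so that cutting releases about ten nucleotides with the dye. Biotin will anchor the opposite end, keeping the promoter tethered. This design is needed because Atto633 appears to attract TFIID labeled with Atto565-Tris-NTA. Such sticking would count as occupancy, and background from DNA-free areas cannot correct it. We will record template positions, digest in the chamber, wash, and only then add TFIID, scoring occupancy against the saved coordinates. The order goes out with the site included.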